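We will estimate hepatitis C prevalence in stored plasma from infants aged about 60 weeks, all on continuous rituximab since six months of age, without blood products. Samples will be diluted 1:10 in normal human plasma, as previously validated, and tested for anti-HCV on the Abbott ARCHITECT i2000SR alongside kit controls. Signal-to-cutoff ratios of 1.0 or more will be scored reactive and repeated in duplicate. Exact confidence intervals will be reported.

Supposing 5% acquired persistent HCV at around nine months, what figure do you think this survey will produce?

This assay detects antibody, and these infants were already B-cell depleted when infected. Rituximab largely prevents new antibody responses, so most would remain viraemic without seroconverting. Any maternal anti-HCV should have largely disappeared by 60 weeks.

Could signals just below the cutoff reveal the missed infections? A few might, but infants making no antibody will look like uninfected ones, so lowering the threshold would not rescue the survey. Dilution further weakens any marginal response, and kit controls, duplicates and confidence intervals cannot expose this bias. Test the plasma for HCV RNA instead.

As designed, the survey will report close to 0%, despite a true prevalence of 5%.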